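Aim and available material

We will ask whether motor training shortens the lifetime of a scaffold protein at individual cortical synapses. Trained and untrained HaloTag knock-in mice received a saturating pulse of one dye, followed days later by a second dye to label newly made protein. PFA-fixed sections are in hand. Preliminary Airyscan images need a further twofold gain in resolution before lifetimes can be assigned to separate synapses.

Lifetime estimates depend on preserving both signals. We will therefore expand without the customary protease or heated SDS treatment, which could remove labeled protein and push dim synapses below detection.

Sections will receive 0.033 mg/ml acryloyl-X for 1 hour and be embedded in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Three hour-long pure water washes will follow directly. This combination reaches only about twofold, so limiting swelling with PBS would needlessly sacrifice resolution.

Because laboratories report mixed outcomes, one pilot section must show approximately doubled landmark distances, no cracks or distortion, and comparable background-subtracted fluorescence summed over matched regions. Voxel brightness will not be a criterion, given the eightfold dilution.

After registering channels, we will segment synapses, subtract local background and convert intensities to concentrations with identically imaged standards. Assuming steady protein levels and exponential turnover, lifetime equals Δt / ln[(P + C)/P], where P and C are the first and second dye concentrations and Δt is the labeling interval. Groups will be compared with the mouse as the experimental unit.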